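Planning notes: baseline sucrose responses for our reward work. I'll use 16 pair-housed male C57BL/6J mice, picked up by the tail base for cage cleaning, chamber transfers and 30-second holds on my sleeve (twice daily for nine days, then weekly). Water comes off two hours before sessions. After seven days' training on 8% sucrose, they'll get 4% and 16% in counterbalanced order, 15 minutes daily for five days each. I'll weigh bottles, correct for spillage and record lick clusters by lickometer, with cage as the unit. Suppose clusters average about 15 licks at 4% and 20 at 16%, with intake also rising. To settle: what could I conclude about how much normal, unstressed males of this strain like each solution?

Let's follow the sucrose from the bottle to the number. Some drips away, which our spillage correction covers, and the rest reaches the tongue. Once swallowed, it supplies calories and promotes satiety, so bottle weight mixes liking with thirst and fullness. Could those also explain our clusters? Two hours without water is mild, sessions are short and order is counterbalanced, so they are unlikely to create the concentration difference. Cluster size also leaves behind how often a mouse returns to the spout, making it the better index of palatability.

Between tongue and lickometer, though, the taste passes through a brain whose state sets how long each run of licks lasts. We have picked these mice up by the tail twice daily for nine days, and we do it again on the way into every session. Tail pickup is routine, but it is aversive to mice and raises anxiety relative to tunnel handling, with little habituation. Resting on a sleeve afterwards doesn't undo the capture. Repeated stress of this kind can blunt reward responses and shorten clusters.

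How much would matter? Reversing the ranking would take a strongly concentration-dependent effect, which is unlikely. But a loss of only a few licks per cluster would rival our whole five-lick difference, and that is quite plausible. The lickometer would faithfully record the shortened clusters, and because every cage gets the same treatment, averaging and counterbalancing would leave the bias intact.

We can conclude that these tail-handled males find 16% more palatable than 4%, with clusters about a third larger. We cannot treat 15 and 20 licks as values for normal, unstressed males, which would probably be higher by an amount these data can't reveal. For that baseline, we should use tunnel handling from arrival, including cleaning and transfers, and randomise additional cages to tail handling if we want to measure the shortfall.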